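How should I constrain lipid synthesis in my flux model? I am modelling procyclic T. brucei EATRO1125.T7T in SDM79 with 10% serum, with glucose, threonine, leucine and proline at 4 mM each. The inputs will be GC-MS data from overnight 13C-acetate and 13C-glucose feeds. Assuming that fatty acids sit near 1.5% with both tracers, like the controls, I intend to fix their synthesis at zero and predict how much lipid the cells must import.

Don't fix it at zero, because that would build an unsupported assumption into your import prediction. Under these conditions, 14C-acetate enters fatty acids and sterols about equally, each at roughly 10 nmol per hour per 10^8 cells, while 13C GC-MS misses the fatty acid label. The glucose feed offers no reassurance, since its label also goes undetected there.

Get the constraint from [1-14C]acetate. Incubate 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi, including reference cells because rates vary between runs. Halve the lipid extract, transesterify one half, and count the methyl ester and sterol bands on separate thin-layer plates. Then calculate:

Rate per 10^8 cells = band dpm ÷ (medium dpm per nmol acetate × 0.5 × fraction loaded × 16 hours).

This measures retained acetate and excludes other precursors, so don't equate it with total synthesis. Use your 13C data to choose which sterols the model makes, enter fatty acid enrichment as below detection, and constrain acetate incorporation with the 14C rate before predicting import.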